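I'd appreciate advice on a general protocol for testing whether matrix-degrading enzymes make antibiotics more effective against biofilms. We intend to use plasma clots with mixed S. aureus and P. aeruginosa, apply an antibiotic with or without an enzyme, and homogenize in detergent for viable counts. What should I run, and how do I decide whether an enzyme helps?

Plan for S. aureus counts to go up. DNase I, cellulase and α-amylase all raise them in this model, and DNase I does so even with gentamicin or ciprofloxacin. It frees single cells from clusters, which probably explains its effect, since a plate scores a cluster and a lone cell alike. In principle, going from ten living cells per clump to two would conceal an additional 80% kill.

First, use four arms: no treatment, enzyme, antibiotic and both. Count the species separately. The enzyme arm tells you whether the enzyme moves the count, but even biofilm images won't tell you why. Leave that shift unsubtracted, since it could reflect real growth.

Second, account for all the bacteria. Recover cells from the treatment liquid and rinses, wash off the antibiotic, and add their counts to the clot's. Express results per whole biofilm, because lost mass inflates a per-gram value.

Third, look for clear decreases relative to antibiotic alone. Breaking clumps cannot produce one, so it demonstrates a benefit against that species.

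Fourth, for equal or higher counts, test your processing. Take a washed homogenate from a biofilm given no enzyme and divide it in two. Add enzyme to one portion and buffer to the other, allowing too little time for growth. Check both by microscopy and plate them. Scarce clumps and similar counts in both mean your higher counts are probably real. Lingering clumps mean you should try more vigorous dispersal. Smaller clumps and extra colonies mean your usual processing undercounts.

Fifth, if it undercounts, the first thing to try is brief digestion or mild sonication of washed samples from all four arms. Test that step on already dispersed cells to confirm it doesn't kill them.

Finally, compare suspensions whose clump sizes match, and credit the enzyme for each species that the combination clearly reduces below antibiotic alone.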